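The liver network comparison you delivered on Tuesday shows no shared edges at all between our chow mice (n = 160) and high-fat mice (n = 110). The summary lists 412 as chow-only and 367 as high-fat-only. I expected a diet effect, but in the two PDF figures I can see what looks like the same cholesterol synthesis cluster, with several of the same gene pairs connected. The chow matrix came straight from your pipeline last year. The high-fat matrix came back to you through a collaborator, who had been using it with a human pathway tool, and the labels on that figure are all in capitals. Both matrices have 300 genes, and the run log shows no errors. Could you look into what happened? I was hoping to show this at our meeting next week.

The likeliest explanation is that my comparison matched gene names case-sensitively. Mouse symbols are written like Hmgcr and human symbols like HMGCR, so identical pairs would fail to match without raising an error. I should have questioned zero overlap before sending it. Please set Tuesday's summary aside.

The quickest confirmation is to count the gene names shared by the two matrices, first exactly and then ignoring case.

- If the count jumps from almost none to 300, I'll restore the mouse symbols and redo the comparison. The networks won't need refitting, provided the values are unchanged.
- If some still don't match, they were probably converted to human orthologs with different names. I'll need your collaborator's mapping table, checking for merged or substituted genes.
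- If the mapping is ambiguous, or the values were rescaled, I'll rebuild the high-fat matrix from the original data with the chow pipeline.

I'll also make sure gene order within a pair is ignored, confirm that your cholesterol pairs come out as shared, and make mismatched gene lists stop the run.

This should be fixable before your meeting. Could you ask your collaborator today for the untouched file and what they changed? Some edges will still differ simply because 110 mice give less power than 160, so I'll compare how often each appears across resamples before we call any diet-specific. For chow-only candidates I'll bootstrap both groups at full size, since shrinking chow would hide real edges too. For high-fat-only candidates I'll compare the high-fat bootstraps with chow subsampled to 110.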